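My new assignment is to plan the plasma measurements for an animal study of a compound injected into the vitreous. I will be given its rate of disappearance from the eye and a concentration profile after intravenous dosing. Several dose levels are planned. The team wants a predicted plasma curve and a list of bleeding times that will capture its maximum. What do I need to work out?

My first instinct is to let everything leaving the vitreous enter blood immediately. That can put the maximum far too early. For THR-687 in rabbits and minipigs, it gives about two hours, while the real peak is broad and falls around 12–24 hours despite fast systemic clearance.

I can't simply borrow that timing, because results vary across labs and molecules. Conbercept, for instance, peaks well within one vitreal half-life in rabbits. I need a design that can catch either behavior.

First, I'll fix k1 from vitreal decay and take the systemic rates from the intravenous profile.

Next, I'll simulate two versions. In one, k1·A feeds the central compartment, where A is the vitreal amount and dA/dt = −k1·A. In the other, drug passes through a transit amount B, with dB/dt = k1·A − k2·B, and the central compartment receives k2·B. Initially, A is the whole injected dose and B is zero. B might represent ocular tissue, but I'll treat k2 as empirical and specific to this drug and species. A value within threefold of k1 is one scenario among several.

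Then comes the step that matters most, a pilot at a single dose. I'll bleed at close intervals from the first hour to about three vitreal half-lives, and follow the tail to six. Should the first sample be highest, I'll get earlier ones before choosing anything.

I'll lay the direct prediction over those points and examine the climb, maximum and decline. Total AUC won't help, since both versions give the same area with linear clearance and complete absorption.

If the shapes agree, I'll schedule from the direct model. If the maximum is clearly later, I'll fit k2, freeing the central volume if it was poorly determined, and recheck the shape. I'll then bracket the observed peak in the main study and estimate one shared k2 across its doses.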